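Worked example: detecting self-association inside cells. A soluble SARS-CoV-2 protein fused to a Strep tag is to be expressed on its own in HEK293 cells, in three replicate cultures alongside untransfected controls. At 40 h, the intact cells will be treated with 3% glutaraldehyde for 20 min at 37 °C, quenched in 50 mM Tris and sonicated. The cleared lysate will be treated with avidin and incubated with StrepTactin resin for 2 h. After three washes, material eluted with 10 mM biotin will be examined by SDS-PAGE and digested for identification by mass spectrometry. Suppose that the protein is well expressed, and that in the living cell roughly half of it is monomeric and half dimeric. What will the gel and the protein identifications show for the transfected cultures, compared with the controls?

The transfected samples will probably look much like the controls, with no clear monomer or dimer band. Mass spectrometry will return mostly shared background proteins, with few, if any, target peptides.

The reason is that 3% glutaraldehyde, roughly 0.3 M, is a concentration used to fix cells for electron microscopy. Within 20 min at 37 °C, it will link monomers and dimers alike to their neighbours in an insoluble network. Tris cannot undo this, and sonication only breaks the network into fragments, most of which are discarded when the lysate is cleared.

Could any target that stays soluble still bind the resin? The Strep tag, WSHPQFEK, contains an exposed lysine, and with the reagent in such excess, many tags will be modified or buried by cross-linking. That cuts recovery further, although changing the tag would not rescue protein lost in the pellet.

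An empty lane would therefore say nothing about self-association. To detect the dimer, titrate much milder cross-linking, such as roughly 0.1–1 mM DSS, alongside an uncross-linked transfected sample, and follow the target through pellet, flow-through and eluate by immunoblotting.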